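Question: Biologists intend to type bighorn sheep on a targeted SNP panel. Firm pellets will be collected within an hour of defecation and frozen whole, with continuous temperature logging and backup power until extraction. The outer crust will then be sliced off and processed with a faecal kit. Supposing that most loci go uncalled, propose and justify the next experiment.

Model answer: Accidental thawing is the natural suspect, but the logging and backup power guard against it.

Preserving a sample well is different from recovering its useful part. Where that part is a mere veneer, slicing probably captures it incompletely and adds unwanted substance from below.

Here sheep cells form the veneer over digested grass, so poor calls could be wrongly blamed on the droppings themselves. Koala pellets genotype badly after freezing and shaving, and far better after washing. Whether sheep pellets do likewise remains to be established.

The experiment should therefore test washing at the point of collection. Take several pellets from each fresh pile, and treat one as before. Shake each of the others, unbroken, in the kit's starting volume of lysis buffer, remove it, and promptly freeze the wash at −20°C. Extract the liquid alone within a month. Switch methods if washes show lower missingness, more samples passing the threshold, and concordant genotypes within piles.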